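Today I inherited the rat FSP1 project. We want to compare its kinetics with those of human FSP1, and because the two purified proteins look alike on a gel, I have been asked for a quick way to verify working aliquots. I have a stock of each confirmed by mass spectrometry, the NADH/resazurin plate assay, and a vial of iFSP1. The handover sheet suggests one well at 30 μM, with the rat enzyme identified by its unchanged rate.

I cannot assume that rate will stay unchanged. Rodent cells resist iFSP1, yet purified mouse FSP1 has an IC50 around 13 μM in this assay, against 0.33 μM for human. Thus 30 μM substantially inhibits both, while about 2 μM separates them. Those values come from one laboratory, and rat may differ. I will titrate both confirmed stocks over 0.01–100 μM, solubility permitting, with substrates fixed. If the curves separate well, I will test aliquots at √(human IC50 × rat IC50), with limits drawn from repeated runs of those stocks.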